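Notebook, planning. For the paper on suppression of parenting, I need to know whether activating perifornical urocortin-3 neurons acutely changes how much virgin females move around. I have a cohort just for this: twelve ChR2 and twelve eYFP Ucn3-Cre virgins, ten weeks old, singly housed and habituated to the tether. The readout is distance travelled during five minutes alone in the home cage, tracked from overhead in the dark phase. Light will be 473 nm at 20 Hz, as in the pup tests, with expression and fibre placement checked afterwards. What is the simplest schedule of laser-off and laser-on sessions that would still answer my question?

The smallest candidate is one visit per mouse, with five minutes of laser off followed by five minutes on. My reflex is to counterbalance the order, because activity falls as a mouse settles after handling, and that decline could pass for suppression. But the eYFP females will settle along the same timetable. If I compare the off-to-on change between groups, elapsed time is already accounted for.

Would reversing the order in half the mice buy anything else? It could actually cost me. These are peptidergic neurons, and five minutes at 20 Hz might leave a state that outlasts the light. An off period following stimulation would then be a contaminated baseline, shrinking the apparent effect. Separate days would ease that, but add sessions and day-to-day variation. With off always first, in a cohort that has never been stimulated or used in pup tests, every baseline is clean. I give up measuring recovery, which I am not asking about.

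The fixed order would fail if the mice had stopped moving by the second period, since neither group could then show a decrease. That would worry me with animals asleep in the light phase. These are young females in their active phase, recently handled and used to the tether, so ten minutes is unlikely to leave them all motionless. Blue light is conspicuous in the dark and could itself alter movement, as could slight tissue warming, but the controls receive both equally.

Could I drop the off period altogether? Comparing the groups under light alone would be valid, but mice differ considerably in how much they roam, and five extra minutes lets me adjust for that, including much of any oestrous variation.

I am fairly sure one session will do. Each female gets five minutes off, then five minutes on at the pup-test settings, with the groups interleaved. I will compare laser-on distance between ChR2 and eYFP, adjusted for baseline, and report the confidence interval so that a null result shows how large a change it excludes.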